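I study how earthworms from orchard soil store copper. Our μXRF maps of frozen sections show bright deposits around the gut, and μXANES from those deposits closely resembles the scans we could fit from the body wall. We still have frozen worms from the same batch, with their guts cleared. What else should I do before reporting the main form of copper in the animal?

Use those remaining worms for bulk XANES. The body wall scans you could fit probably came from its more copper-rich parts, so their similarity to the deposits leaves the dilute tissue untested. There is so much of that tissue that it could hold most of the copper, possibly on different ligands.

Powder the worms under liquid nitrogen and measure them cold. Analyze the bulk and deposit spectra against the same copper standards on the same energy scale, then check whether a weighted sum of your microbeam spectra reproduces the bulk. If it does, your points describe the animal reasonably well. If it does not, suspect copper you missed or a change during preparation, and check intact frozen tissue with a wide beam. I cannot predict which outcome worms will give.

Also mark your points on the map's count histogram, allowing for thickness, so readers can see how enriched they were. Let the bulk spectrum support your statement about the animal, and use the microbeam results to describe the particular sites you measured.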